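Read hastily, bright calcein staining says that a gut organoid pumps out little dye. But the dye must first be activated by cellular enzymes. Microbial colonization possibly increases those enzymes, which would explain why organoids can be brighter even when their source tissue has more pump.

A count of dormant malaria parasites can mislead too. Damaged parasites are counted until the liver cells clear them, and at toxic drug doses the count often climbs again, possibly because clearance fails. An active compound then seems useless.

Both measurements include a cellular step that the treatment may affect.

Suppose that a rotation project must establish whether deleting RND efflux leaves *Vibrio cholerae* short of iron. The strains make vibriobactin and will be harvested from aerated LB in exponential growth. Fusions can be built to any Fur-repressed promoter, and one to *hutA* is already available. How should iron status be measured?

A promoter fusion also puts cellular machinery between state and signal, giving the deletion a second way to move the reading.

- Efflux loss matches colonization or drug exposure.
- Iron status matches pumping or parasite killing.
- Promoter activity matches dye activation or clearance.

Which promoters are affected has to be known separately. In these conditions the envelope stress regulator CpxR drives *hutA* up while other Fur targets do not change, so the available fusion would falsely announce starvation.

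Build *irgA*, *tonB1* and *vibF* fusions as well. Assay all four in wild type, mutant, and both strains without *cpxR*. Supplementing iron is no substitute, for it extinguishes Cpx activity, as does stopping vibriobactin synthesis. Attribute a lone, CpxR-dependent increase to Cpx, and reserve Fur derepression for several increases that survive the deletion.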